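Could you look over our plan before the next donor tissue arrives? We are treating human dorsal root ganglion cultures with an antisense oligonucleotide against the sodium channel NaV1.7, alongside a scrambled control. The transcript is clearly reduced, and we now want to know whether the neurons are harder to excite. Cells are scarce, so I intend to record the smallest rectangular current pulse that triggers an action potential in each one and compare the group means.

A quick comparison of those means could label a working oligonucleotide inactive. Rectangular pulses can outrun sodium channel inactivation, letting a weakened neuron produce one onset spike. A gradual ramp allows inactivation to develop, and that is probably why it can reveal the deficit.

Give every neuron the following sequence.

1. Note resting potential and input resistance, then hold at −60 mV.
2. Deliver 1 s ramps, adding 100 pA to the peak each sweep until spiking is dependable or you hit 10 nA. Verify early that most controls fire below this limit.
3. Locate step rheobase with 1 s pulses spaced 100 pA apart.
4. Count spikes at one, two, three and four times that current. The groups may separate only at the top.

Your primary outcomes are ramp rheobase and the proportion firing to ramps, the latter tested by Fisher's exact test. Retain cells that fire only to steps, censored at 10 nA, then repeat the rheobase comparison without them.

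Human evidence for a drop in responders is thin, and knockdown may behave differently from prolonged depolarization, so report both stimulus shapes side by side.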